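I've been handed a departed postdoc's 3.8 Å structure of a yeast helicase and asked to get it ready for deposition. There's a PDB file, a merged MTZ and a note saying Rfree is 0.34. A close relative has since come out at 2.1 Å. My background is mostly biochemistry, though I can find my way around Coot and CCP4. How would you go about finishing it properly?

I'd re-refine it using the 2.1 Å relative as a guide.

1. Reproduce the 0.34 in REFMAC, keeping the original free flags. A much lower value may mean they were reassigned.
2. Confirm the construct sequence and find the processing logs and unmerged data for deposition statistics.
3. Superpose the relative by domain and check the sequence register, the likeliest serious error.
4. Refine for 40 cycles with ProSMART restraints from the relative, then 20 with jelly body (sigma 0.01) instead, to relax the model into your data. Use automatic weighting, TLS per domain and any NCS. Omit riding hydrogens (MAKE HYDROGEN NO), which tend to raise Rfree slightly at this resolution.
5. Rebuild in Coot with sharpened maps, removing waters and unsupported loops or ligands. ISOLDE helps with stubborn regions.
6. Repeat until Rfree levels off, then run MolProbity and wwPDB validation.

An Rfree around 0.30 with good geometry would be respectable. Have a crystallographer look it over before you submit.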